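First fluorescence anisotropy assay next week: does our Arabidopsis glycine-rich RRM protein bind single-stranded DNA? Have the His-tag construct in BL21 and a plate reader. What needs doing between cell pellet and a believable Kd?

You need protein free of nucleic acid, a suitable probe and an equilibrium titration that plateaus.

- Purify on nickel with a 1 M NaCl wash, then by gel filtration. Aim for A260/280 near 0.6, quantify by A280, and check for tail clipping by SDS-PAGE.
- Check for bacterial RNA on stained agarose, since it can mask DNA binding. Remove any by anion exchange or RNase, then confirm the protein is soluble and RNA-free. RNase can bind DNA, so also test it alone with probe.
- Use 5 nM fluorescein-labelled DNA, trying G-rich and T-rich 15-mers, in 20 mM HEPES pH 7.5, 75 mM NaCl and 0.01% Tween-20.
- Make sixteen twofold protein dilutions from about 50 µM in black nonbinding plates. Include probe-only wells and protein-only blanks.
- Read at 30 and 60 minutes to confirm equilibrium, checking that total intensity stays constant across wells.
- Fit three independent titrations, using the quadratic equation if Kd is below about 50 nM.

Finally, compete with unlabelled oligo to exclude binding to the dye.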